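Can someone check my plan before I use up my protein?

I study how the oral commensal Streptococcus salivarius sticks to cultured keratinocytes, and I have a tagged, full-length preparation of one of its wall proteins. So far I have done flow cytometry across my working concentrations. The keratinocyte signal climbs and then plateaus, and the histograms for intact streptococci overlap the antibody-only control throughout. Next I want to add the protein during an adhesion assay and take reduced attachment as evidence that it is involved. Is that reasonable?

Adding the whole protein and looking for reduced attachment is the standard test, and its weakness appears when that protein can cling to the bacteria as well as to the host cells. It then couples the two, and the extra attachment can outweigh the blocking. In that case you would need a trimmed competitor that binds only the host side.

Your streptococcal histograms show that this does not apply. They sit on the antibody-only control at every working concentration, while the keratinocyte signal shows that the protein and detection reagents work. Go ahead with your preparation, since there is no reason to make a new construct.

1. Choose concentrations that run up to the plateau on your keratinocyte binding curve. The range 0.1–10 µg/ml is a common starting point, but include a higher dose if your plateau lies above it.
2. Set up replicate wells with your protein, and matching wells with an unrelated protein.
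3. Add equal numbers of streptococci at the same time as the proteins, and incubate for one hour.
4. Rinse every well in the same way, and determine the number of attached bacteria per keratinocyte.
5. Divide each test value by its matching control to obtain R. The percentage of attachment blocked is 100 × (1 − R).

If R drops as the dose increases, your intended reading is sound. The protein is covering sites that the streptococci need, which is evidence for its involvement. It does not exclude a paralog that recognises the same sites, so add a deletion mutant and a complemented strain if you can make them.

If R stays near one even on the plateau, the likely explanation is that other adhesins are enough on these keratinocytes. Try a different oral cell line before abandoning the candidate.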